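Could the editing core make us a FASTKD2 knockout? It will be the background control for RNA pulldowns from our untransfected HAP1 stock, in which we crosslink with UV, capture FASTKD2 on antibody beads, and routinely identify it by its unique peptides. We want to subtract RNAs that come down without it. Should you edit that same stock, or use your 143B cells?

A knockout is only informative if the parent has something to lose. When a gene is already silent, edited and unedited cells both lack its product, and comparing them reveals nothing about it. That can happen with FASTKD2, which is undetectable in some HAP1 stocks but apparently present in other laboratories' cells. Each lab therefore needs evidence from its own stock.

Your peptide identifications supply that evidence. They are unique to FASTKD2 and come from untransfected cells, so your HAP1 makes the protein, and deleting the gene will remove the bait.

Use the same stock, which also gives the closest match for nonspecific RNA binding. Send us a flask, and we'll return validated clones for you to crosslink and process beside the parent.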